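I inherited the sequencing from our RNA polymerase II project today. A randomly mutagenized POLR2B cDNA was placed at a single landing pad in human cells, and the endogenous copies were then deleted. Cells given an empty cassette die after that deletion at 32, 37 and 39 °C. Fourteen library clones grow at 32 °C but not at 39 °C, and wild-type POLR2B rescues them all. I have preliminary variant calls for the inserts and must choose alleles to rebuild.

Could any of these be nulls? That happens when a gene is needed only in the heat, and then I would keep truncations and disregard essentiality measured at 37 °C. But the empty-cassette cells die even at 32 °C, so every surviving clone must make working POLR2B there. Rescue also ties the defect to this gene.

The usual reading holds, then: these proteins work when cool and fail when warm. I'll rebuild conserved, probably destabilizing missense changes first, set aside early stops as likely miscalls, and retest each allele at both temperatures.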